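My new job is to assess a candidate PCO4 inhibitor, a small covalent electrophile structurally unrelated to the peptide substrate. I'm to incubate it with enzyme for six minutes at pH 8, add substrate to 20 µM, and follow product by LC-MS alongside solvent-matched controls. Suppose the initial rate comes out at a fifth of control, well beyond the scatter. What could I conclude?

The candidate gets to the enzyme early, and prior company can change an enzyme's later performance. With PCO4, unreactive substrate mimics given first can raise rates several-fold and conceal inhibition, probably by inducing a more active shape. Those should be screened by adding them with substrate, with preincubation tested apart.

That problem involves something that binds like substrate and then makes way for it. My compound is no mimic, and it acts by forming a bond. Covalent inhibition develops with time, so preincubation is the standard way to see it.

I could conclude that the compound inhibits PCO4 by about 80% at that concentration after six minutes of exposure. One such value wouldn't give me an affinity or identify the modified residue. I'll run the protocol as written and report the exposure time beside the result.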